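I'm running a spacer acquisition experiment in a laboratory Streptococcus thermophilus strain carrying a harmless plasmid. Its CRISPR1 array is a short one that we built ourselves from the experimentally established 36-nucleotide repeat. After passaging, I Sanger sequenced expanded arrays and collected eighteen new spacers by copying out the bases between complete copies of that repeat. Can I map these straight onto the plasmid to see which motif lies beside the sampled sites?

Yes, map them as they are. Repeat bases end up in spacers when software has to guess the repeat's extent from a few imperfect copies. You cut at complete copies of a known repeat, so no such guess was made.

Align each distinct spacer to the plasmid over its full length, take about ten bases on either side from the matching strand, and plot the two flanks separately. For this type II system, expect the motif on the 3′ side. It describes acquisition preference, so test interference separately if you need that too.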